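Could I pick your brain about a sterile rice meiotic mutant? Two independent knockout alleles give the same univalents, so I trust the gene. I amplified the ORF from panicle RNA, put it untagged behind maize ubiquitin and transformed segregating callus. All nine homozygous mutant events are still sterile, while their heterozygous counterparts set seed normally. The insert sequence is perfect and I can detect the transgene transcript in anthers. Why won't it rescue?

My first suspect is the missing introns. Some rice meiotic genes, such as SPO11-1, may need theirs to rescue, even behind maize ubiquitin. That doesn't hold for every gene or construct, so you'll need to test yours.

Without introns, the construct may not make enough protein in meiocytes at the right time. The promoter could also be at fault, and your anther transcript could come entirely from the wall tissues. Nine failures point to the design, and the fertile heterozygotes argue against toxicity or tissue culture sterility.

The other serious possibility is that you cloned the wrong coding sequence, or just one of several necessary isoforms. Panicle RNA is mostly somatic, and meiotic genes are often alternatively spliced or misannotated, so a perfect match could still lack an exon or the true start.

I'd go straight to an untagged genomic fragment with all its introns, 2 to 3 kb upstream and about 1 kb downstream, because that addresses all of these. To check whether the cDNA was the problem, also put the genomic coding region behind your ubiquitin promoter and score fertility in homozygous mutants. Before cloning, align your protein with grass orthologues and check the exons against meiotic anther RNA-seq, adding 5′ RACE if the start looks doubtful. A missing conserved segment would implicate the ORF. If it looks complete and you have an antibody, stain meiocytes from your transgenic mutants beside wild type, where absent signal would support an expression problem.

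Keep the existing plants and count bivalents at diakinesis, since sterility can hide partial rescue. Next time, genotype callus from individual seeds so you can concentrate on homozygotes. If the locus is too large to clone, use the native promoter with a verified meiotic cDNA, restoring as many native introns as will fit.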